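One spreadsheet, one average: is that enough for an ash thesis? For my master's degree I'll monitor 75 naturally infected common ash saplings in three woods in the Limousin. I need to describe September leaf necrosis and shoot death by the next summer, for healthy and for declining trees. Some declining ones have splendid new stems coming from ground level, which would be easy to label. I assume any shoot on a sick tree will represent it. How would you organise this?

Those splendid stems won't represent their trees. On naturally infected common ash saplings, shoots bearing more than 20 leaves have less leaf necrosis than the others, and far fewer of them are dead by the next growing season. They are usually just what you describe, collar sprouts on severely affected saplings. The observation comes from rather few shoots, with no like-for-like matching, but I would build it into your protocol from the start.

Ordinary shoots go the other way, with around fourfold odds of dying on a tree with dieback compared with a tree that has little or none. Mix the two kinds and your declining trees could look more like your healthy ones than they should.

Organise the work like this.

1. Decide whether a tree is healthy or declining by scoring its crown, and rescore it each year. Keep that in its own column, independent of the shoot results.
2. Label the terminal shoot on each of two lower branches you can reach.
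3. In September, make three counts per shoot: total leaves, leaves with lesions and leaf scars.
4. Next summer, put each shoot down as living or dead. One girdled below the annual shoot goes down as missing, and mortality is the number dead divided by the number living or dead.
5. Flag every shoot with more than 20 leaves and omit it from your main analysis. Twenty is a practical starting point and not a sharp biological boundary.
6. Explain the omission in your methods, and report what share of the shoots were flagged, how much necrosis they had and how many died.

If only a few get flagged, your overall average will hardly change. Apply the rule anyway, since those few will mostly belong to your declining group. For the thesis, make one main table of ordinary shoots by crown class and a second, smaller table for the flagged shoots.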